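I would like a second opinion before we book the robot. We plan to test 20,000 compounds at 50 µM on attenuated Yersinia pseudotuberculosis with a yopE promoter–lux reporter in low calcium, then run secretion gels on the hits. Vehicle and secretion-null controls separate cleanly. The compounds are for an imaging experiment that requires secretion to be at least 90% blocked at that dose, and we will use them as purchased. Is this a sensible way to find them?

A dark well in this assay can arise because blocked secretion feeds back to reduce yop transcription. That feedback appears to need a block of roughly 70% or more, which causes trouble when a project values compounds giving only 30–50% inhibition. You need at least 90%, so the compounds you can use should register. Go ahead with the reporter and reserve gels for the hits.

1. Titrate a known strong inhibitor and compare light output with secreted protein on gels. The feedback threshold is an estimate from few compounds, and this routine check shows where a 90% block falls on your own scale.

2. Pregrow the reporter strain in low calcium at 26 °C, dispense it, add compounds at 50 µM, and induce at 37 °C. Put vehicle and null wells on every plate, and read both luminescence and cell density.

3. Using light per unit density (L), calculate 1 − (L_compound − L_null)/(L_vehicle − L_null). Place the cutoff to capture the response of your strong inhibitor, with a margin for replicate noise. Treat this score as a ranking, since it is not a percentage of secretion blocked.

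4. Repeat the hits, and remove those that are toxic or that darken a constitutive lux control.

5. Run supernatant gels on the survivors, and apply your 90% requirement there. Look at both effectors and translocators, because a compound may affect them unequally.

6. If your imaging needs normal expression of the apparatus, retest at 37 °C in high calcium, with an lcrF deletion showing that lower light is detectable. An effect restricted to low calcium suggests feedback. One that persists suggests reduced expression, so check unrelated genes and virulence plasmid copy number.

7. If the imaging involves host cells, confirm that translocation is blocked and that the cells stay healthy.

Assaying supernatants from the whole library would chiefly add weaker compounds that you would discard anyway.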